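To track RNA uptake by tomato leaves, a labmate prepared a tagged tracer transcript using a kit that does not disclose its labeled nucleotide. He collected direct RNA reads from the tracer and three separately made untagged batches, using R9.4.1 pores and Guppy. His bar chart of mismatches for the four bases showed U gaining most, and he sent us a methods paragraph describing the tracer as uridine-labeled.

That paragraph may name the wrong base. This sequencing setup already miscalls U most often, and a cytidine tag can make the U bar grow most too.

He should replace the chart with a ranking of adequately covered positions, scoring each by its mismatch fraction minus its own average in the untagged batches. Whichever base is enriched in the top twentieth, against both the bottom twentieth and the whole tracer, probably bears the tag. Because the supporting evidence is slim, he should verify the analysis on a tracer of known labeling.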